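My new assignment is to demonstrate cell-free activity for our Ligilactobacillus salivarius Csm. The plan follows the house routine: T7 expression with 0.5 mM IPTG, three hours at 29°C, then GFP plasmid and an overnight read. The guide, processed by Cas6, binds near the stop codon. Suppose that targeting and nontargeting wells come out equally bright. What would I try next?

Before rebuilding anything, I should ask what the routine itself assumes. It runs in two stages, on the theory that extra preparation can only help. But a step that raises sensitivity for one system can lower it for another, and then a negative describes the assay more than the sample.

For me, that step is the three hours without reporter. It makes Cascade repress better, yet it can leave a functional Csm with no evident effect. There's no tested explanation for the difference. Bright wells might send me off repairing Cas6, or abandoning the locus, when neither is faulty.

My first repeat would keep the constructs and drop the delay, with 1 nM Csm plasmid, 0.5 nM reporter, 0.2 nM polymerase plasmid and IPTG all added together, then read for 16 hours. Next I'd try several guides early in the transcript, with flanks that can't pair with the crRNA tag. A late site like mine may fail with active Csm, though that rests on little evidence. Better still, I'll order those guides now and make the very first run simultaneous.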